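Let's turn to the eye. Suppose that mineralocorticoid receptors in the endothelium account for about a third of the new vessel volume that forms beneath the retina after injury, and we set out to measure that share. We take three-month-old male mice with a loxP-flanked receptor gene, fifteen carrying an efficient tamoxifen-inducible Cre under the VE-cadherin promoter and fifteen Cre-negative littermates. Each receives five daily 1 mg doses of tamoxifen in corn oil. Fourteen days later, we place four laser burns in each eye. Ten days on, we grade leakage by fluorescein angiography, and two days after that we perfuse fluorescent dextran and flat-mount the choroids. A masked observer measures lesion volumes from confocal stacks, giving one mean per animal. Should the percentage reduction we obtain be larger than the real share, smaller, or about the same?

We would expect about the same, since efficient deletion removes the endothelial receptor's contribution and leaves lesions roughly two-thirds the size of those in the littermates. Both groups receive tamoxifen and oil, so any effects of those are shared.

Only one group has Cre, however, and we might ask whether the activated enzyme could itself slow vessel growth. Nuclear Cre can damage DNA and hinder proliferation, which would add to the reduction and make us overestimate the share. For that to matter, it would have to be active while the vessels grow, or leave substantial lasting damage. Here we activate it briefly in adult endothelium, where very few cells are dividing, and then wait two weeks. By the time we fire the laser, tamoxifen and its metabolites have largely cleared and Cre is again held in the cytoplasm. The deletion persists through the twelve days of lesion growth, while we have little reason to expect an appreciable effect of Cre to do so.

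We should therefore measure a reduction of about a third, matching the real share within sampling error.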